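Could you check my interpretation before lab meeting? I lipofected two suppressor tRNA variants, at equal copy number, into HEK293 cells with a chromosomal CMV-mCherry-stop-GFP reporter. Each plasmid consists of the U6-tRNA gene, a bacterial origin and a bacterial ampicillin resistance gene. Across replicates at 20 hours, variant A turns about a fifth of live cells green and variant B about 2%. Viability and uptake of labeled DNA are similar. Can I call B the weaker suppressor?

Cells turn green when Pol III makes enough functional tRNA to carry ribosomes through the reporter's stop codon. That count can be misleadingly low when a strong Pol II cassette occupies the same plasmid as the tRNA gene. Your CMV promoter is in a chromosome, and your plasmids otherwise hold only bacterial elements, so that concern does not apply.

Go ahead with the ordinary comparison. Set the green gate on empty-vector cells, calculate the positive percentage of live cells per replicate, and report the difference with a confidence interval. Yes, B is weaker under these conditions.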